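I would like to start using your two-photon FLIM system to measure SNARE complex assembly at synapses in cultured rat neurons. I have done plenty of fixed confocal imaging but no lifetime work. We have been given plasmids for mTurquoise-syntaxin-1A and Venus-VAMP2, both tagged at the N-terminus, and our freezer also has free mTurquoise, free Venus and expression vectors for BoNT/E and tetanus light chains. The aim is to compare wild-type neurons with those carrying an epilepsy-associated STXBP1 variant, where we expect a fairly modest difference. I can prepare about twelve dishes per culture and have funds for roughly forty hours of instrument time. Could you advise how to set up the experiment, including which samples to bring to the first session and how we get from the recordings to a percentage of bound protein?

I'd spend the first four hours on controls. Bring two dishes each of mTurquoise-syntaxin alone, the FRET pair, and the pair plus tetanus light chain, with one each of untransfected cells and donor plus free Venus. Tetanus is your better negative because it cuts Venus off the vesicle. Don't use BoNT/E as a zero, since syntaxin and VAMP2 still give FRET in boutons after SNAP-25 cleavage. Borrow an mTurquoise-Venus fusion as a positive control. Check that tagged syntaxin is functional, since N-terminal tags can disturb its binding to Munc18-1, your protein of interest.

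Image at DIV14 to 18 with near-endogenous expression, checked by immunostaining. Start near 850 nm, collect about 460 to 500 nm, and record the instrument response using urea crystals. Keep counts below roughly 1% of the laser repetition rate, and pool boutons to reach at least 10,000 photons per fit.

Obtain the donor-only lifetime, typically near 3.5 to 4 ns, then fix it in a two-exponential fit that models incomplete decay, sharing the short lifetime across samples. Percentage bound is 100 times the short component's amplitude divided by the summed amplitudes. This is an apparent fraction of tagged syntaxin, because endogenous VAMP2 and dark Venus go unseen. If fits are unstable, compare mean lifetimes.

Also fit adjacent vesicle-free shafts. Post-fusion complexes spread along the axon and could mask a modest difference, so report bouton minus shaft too, as an estimate of pre-fusion assembly.

Use the remaining time for six cultures at about five hours each, keeping six hours spare. Include both genotypes, donor-only and toxin dishes each time, image blind, match Venus brightness and treat cultures as your replicates.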